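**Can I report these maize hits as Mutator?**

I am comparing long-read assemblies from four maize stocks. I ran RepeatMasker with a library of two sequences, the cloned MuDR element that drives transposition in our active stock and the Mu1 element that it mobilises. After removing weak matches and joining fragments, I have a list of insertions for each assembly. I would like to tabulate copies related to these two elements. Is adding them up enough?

Your library contains only active MuDR and an element it moves, and that settles their identity. RepeatMasker totals can mislead when a consensus carries a superfamily name with no transposase evidence behind it, because every hit inherits that name. Such families need their catalytic domain checked first. MuDR, however, encodes the transposase that defines Mutator, and Mu1 shares its termini and makes the same 9 bp target site duplications. Go ahead and add up the merged insertions, using identical settings for all four stocks, and report them as MuDR/Mu1-related copies.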